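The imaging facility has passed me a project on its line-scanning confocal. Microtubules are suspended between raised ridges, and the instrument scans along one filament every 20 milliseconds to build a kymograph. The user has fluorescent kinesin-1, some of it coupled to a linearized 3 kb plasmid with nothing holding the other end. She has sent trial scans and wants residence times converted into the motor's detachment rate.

Taking the reciprocal of the mean streak duration gives me an escape rate, which may be lower than the detachment rate. The plasmid exerts almost no drag, but it slows diffusion about tenfold and probably helps a released motor land again. Could our scanner catch that? Using t ≈ x²/(2D), with D the diffusion coefficient, an excursion of distance x in the tens of nanometers takes less than a millisecond. At 20 milliseconds per line, two runs would form one streak, just as they would on a camera.

First, I will allow for plasmid-bearing streaks lasting roughly 35-50% longer, using 1.5 times as my working figure. That number is weakly established, so I want spans and recordings long enough, and laser power low enough, to retain the tail if the mean doubles.

Second, and most importantly for the analysis, the plasmid gets a separate dye and detector. I will sort streaks by whether both colors travel together. Mixing them with a large excess of bare motors would bury the difference.

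Third, I will apply the same shortest accepted duration to both fits and bootstrap the ratio of their means.

Fourth, I will calculate p = 1 − τ_bare/τ_cargo, the probability that the plasmid changes an escape into an undetected return. A ratio of 1.5 corresponds to one third, provided gaps are brief and intrinsic detachment is unaffected. Single-exponential residence times are no reassurance, because merged runs are exponential too.

Fifth, I will compare streak slopes to verify equal speeds and scan plasmid without motor to exclude sticking. I cannot see the returns directly, so I will test whether added salt or a shorter fragment brings the ratio toward one.

She will get both durations, with the bare value as the safer unloaded reference. If she later anchors the plasmid and the motor pulls it taut, I will drop the factor and look for backward slips, remembering that very small ones will be missed.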